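# Moving SymCEP7 from roots to shoots in nodulation assays

## The root dose reverses on shoots

In plate-grown Medicago truncatula, 1 µM SymCEP7 peptide increases nodule number when applied to roots but reduces it when applied to cotyledon petioles. On petioles, 10 pM to 10 nM increases nodule number, and 100 nM has no detectable effect. Dilute the root dose at least a hundredfold for shoots. Micromolar dosing remains right for roots, where 10 nM or less gives no detectable increase.

Promotion by low shoot doses requires the CRA2 receptor. Roots may need more peptide because the endodermis limits delivery to the shoot, but this has not been shown. Why the high shoot dose inhibits nodulation is unknown.

## Timing for each route

Shoot dosing needs no pretreatment, but start it no later than inoculation. Expect no boost if it begins a day afterward. Start root dosing about 48 hours before inoculation. The root lead time and the failure of late shoot dosing rest on a single run.

## Dosing the petioles

SymCEP7 is the 15-amino-acid domain 1 peptide of CEP7, with hydroxyproline at positions 7 and 11. One workable setup is as follows.

1. Pour 50 ml of nitrogen-free Fåhraeus agar into 150 mm plates at a 15° slope. Grow seedlings at 23°C with 16-hour days, keeping shoots clear of the agar.
2. Dilute SymCEP7 (over 95% pure) to 10 nM in sterile water and filter sterilize it.
3. Put 10 µl on the cotyledon petioles of four-day-old seedlings. Inoculate the roots with 500 µl of Sinorhizobium meliloti Sm1022 at an OD600 of 0.01.
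4. Top the droplet up to 10 µl daily for five days, and count nodules 14 days after inoculation.

For a root comparison, pretreat roots with 500 µl of 1 µM peptide.

## Other peptides and legumes

Shoot dosing at 10 nM also promotes nodulation with CEP1 in Medicago, and with SymCEP7 in Lotus and white clover dosed from a day before inoculation. Whether high shoot doses inhibit nodulation with other CEP peptides, in other legumes or in soil is not established.

## Choosing your shoot dose

Give shoots water, 100 pM, 10 nM or your root dose from inoculation (about 24 plants each), counting nodules at 14 days. If only low doses promote, use them. If the root dose also promotes, either works. If none promotes, try tenfold steps and verify the peptide on pretreated roots. If you cannot test, use 10 nM.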